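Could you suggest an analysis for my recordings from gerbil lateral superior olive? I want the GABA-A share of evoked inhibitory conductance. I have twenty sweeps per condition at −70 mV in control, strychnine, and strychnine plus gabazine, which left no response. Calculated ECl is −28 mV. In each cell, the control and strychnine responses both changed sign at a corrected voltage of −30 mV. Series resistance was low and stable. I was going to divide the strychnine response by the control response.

Your division will work. Current fractions become misleading when GABA-A and glycine responses have different driving forces, especially if the holding potential sits near one reversal. In some preparations, they reverse 10–15 mV apart and well negative to calculated ECl, and you then need separate slope conductances. That finding varies among labs and should be checked locally, which your polarity measurements have already done.

Your GABA response is zero at −30 mV, and so is the combined response, so glycine must reverse there too. Both have a driving force of −40 mV at your holding potential, and it cancels in the ratio.

Subtract the baseline, average the sweeps for each condition, and measure mean current in one fixed window, such as 4–20 ms after stimulation. Then calculate for each cell:

GABA share = I_strychnine/I_control.

The glycine share is one minus that value. Summarize these fractions across cells, giving the holding potential, stimulus and window, since longer stimuli tend to favour the more sustained GABA component. You need no further recordings.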